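When fly larvae all die after a "salivary-gland-specific" driver switches on a death gene, it is tempting to call the glands essential. Yet glandless larvae can survive on soft food. The driver is probably active in vital tissues too.

Similarly, two worm promoters described as specific to the excretory cell also work elsewhere in embryos. Using them to repair a mutant can credit that cell with a gene's action in other tissues. In the worm, and probably in the fly, a label covers more than its name admits, and a requirement may be misassigned.

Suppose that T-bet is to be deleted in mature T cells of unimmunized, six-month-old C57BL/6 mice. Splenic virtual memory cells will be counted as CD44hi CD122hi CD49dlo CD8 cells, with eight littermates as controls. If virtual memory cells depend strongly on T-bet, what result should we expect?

Like those genetic tools, the gate reaches beyond its target. It also admits Ly49+ regulatory CD8 cells, which do not appear to need T-bet. Expect a deceptively partial loss, with survivors that look like T-bet-independent virtual memory cells.

For illustration, if regulatory cells hold at 5% of CD8 cells while virtual memory cells fall from 10% to 1%, the gate shrinks from 15% to 6%. A 90% loss reads as 60%.

Reports from different laboratories are mixed, so test for this in both genotypes. Split the gate with anti-Ly49 clone 14B11, measure the positive fraction f in each mouse, and multiply its gate frequency by (1 − f). Compare these Ly49− frequencies, along with cells per spleen.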